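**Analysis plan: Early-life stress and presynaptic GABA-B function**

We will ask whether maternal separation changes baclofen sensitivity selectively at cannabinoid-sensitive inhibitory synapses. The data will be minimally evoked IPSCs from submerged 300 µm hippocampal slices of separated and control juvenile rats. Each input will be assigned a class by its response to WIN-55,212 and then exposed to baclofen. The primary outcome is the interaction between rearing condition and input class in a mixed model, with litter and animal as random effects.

Limit the classifying exposure to 2 minutes of 1 µM WIN, at 10-12 ml/min and 32 °C. This should depress sensitive inputs by about 40% yet reverse with around five minutes of antagonist-free washing. Waiting for a plateau would leave lipophilic WIN behind, letting a rearing effect on CB1 signaling masquerade as a GABA-B effect.

Inputs will enter the model only if their mean amplitude stably regained its baseline range before baclofen. Because reversibility is sparsely documented, we will pilot it in both rearing groups and report exclusions for each.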